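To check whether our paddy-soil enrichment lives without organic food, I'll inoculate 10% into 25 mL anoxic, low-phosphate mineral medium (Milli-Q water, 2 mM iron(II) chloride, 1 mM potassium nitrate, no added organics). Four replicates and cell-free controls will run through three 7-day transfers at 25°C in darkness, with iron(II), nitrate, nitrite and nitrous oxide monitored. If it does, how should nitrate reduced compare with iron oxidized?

Let's count electrons, because nitrate loss alone doesn't identify the donor. Each iron(II) gives one, and nitrate takes five to reach nitrogen gas, four to reach nitrous oxide, or two to reach nitrite.

Without autotrophs, could organics in the water give the same signal, with heterotrophs making nitrite that oxidizes iron chemically? Milli-Q water typically holds roughly 5–10 µg of carbon per litre, worth about 2–3 µM of electrons against 2,000 µM from iron. We'd need around a hundred times more to matter. Organics in the inoculum could contribute initially, but three transfers dilute them a thousandfold, so activity relying on them would fade.

If the culture lives without organic food, we should see about 0.20 mol of nitrate reduced per mole of iron oxidized for nitrogen gas, or 0.25 for nitrous oxide. That means 0.4–0.5 mM nitrate for the full 2 mM iron, leaving about half. Carbon fixation, which needs bicarbonate or CO2 in the medium, lowers the ratio slightly, while nitrite accumulation raises it towards 0.5. A ratio that matches our measured products and persists through all three transfers, with inactive cell-free controls, supports autotrophy. Nitrate loss well beyond that balance would indicate another donor.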